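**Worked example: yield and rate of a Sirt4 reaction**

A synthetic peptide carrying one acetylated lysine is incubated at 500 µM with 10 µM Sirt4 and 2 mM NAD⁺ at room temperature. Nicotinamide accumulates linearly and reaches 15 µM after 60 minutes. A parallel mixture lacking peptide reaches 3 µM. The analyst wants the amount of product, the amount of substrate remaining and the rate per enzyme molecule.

A sirtuin releases nicotinamide before it removes the acyl group, so nicotinamide counts product only when the reaction goes on to finish. Some substrates stimulate NAD⁺ hydrolysis while remaining modified. This happens when Sirt4 acts on a hydroxymethylglutaryl (HMG) peptide, where, on limited evidence, only around 40% of the nicotinamide reflects deacylation. A blank lacking peptide cannot remove that excess. Such readings must be multiplied by a coupling fraction, the ratio of directly measured product to blank-corrected nicotinamide.

The peptide in this example is acetylated. With acetyl peptide, Sirt4 releases about one nicotinamide per lysine deacylated, so the ordinary calculation applies.

First, subtract the blank to remove the NAD⁺ breakdown that occurs without peptide. The net release is 15 − 3 = 12 µM.

Second, convert nicotinamide to product at 1:1. The reaction has formed about 12 µM deacetylated peptide.

Third, subtract the product from the starting material. About 500 − 12 = 488 µM acetyl peptide remains, and the conversion is 2.4%.

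Fourth, confirm that the interval is suitable for an initial rate. The time course is linear, and only a small share of either substrate has been used. The rate is therefore 12 µM divided by 60 minutes, or 0.20 µM per minute.

Fifth, divide by the enzyme concentration. With 10 µM Sirt4, each enzyme molecule turns over about 0.020 times per minute. This is the rate under the stated conditions, and it equals kcat only if both substrates are saturating.

The analyst can report these values as they stand, noting that they were obtained from nicotinamide release. Applying the HMG factor would wrongly reduce the yield to about 5 µM, because a coupling fraction belongs to a particular enzyme and substrate pair.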